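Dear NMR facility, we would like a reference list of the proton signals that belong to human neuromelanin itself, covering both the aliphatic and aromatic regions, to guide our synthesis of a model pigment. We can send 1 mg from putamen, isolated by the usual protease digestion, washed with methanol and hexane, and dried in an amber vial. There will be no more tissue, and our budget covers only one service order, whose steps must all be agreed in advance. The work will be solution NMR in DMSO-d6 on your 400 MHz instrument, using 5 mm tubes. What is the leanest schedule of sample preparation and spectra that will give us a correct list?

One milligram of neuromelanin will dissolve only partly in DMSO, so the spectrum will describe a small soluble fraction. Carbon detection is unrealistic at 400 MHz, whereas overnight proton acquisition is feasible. What if that small fraction consists partly of compounds that were merely clinging to the pigment? DMSO may release material that methanol and hexane left, and no solvent blank would contain it. Diffusion could flag small molecules, but large or associated ones might still pass. Poor solubility helps here, because nearly the whole milligram remains available for another extraction. Loosely held compounds should run down over successive extracts, while pigment signals should return in similar proportions.

That logic does not say which peaks will go, or when. Only experimental results, so far sparse, indicate that the aromatic signal near 7.2 ppm usually disappears after two or three extractions, while dolichol signals at 1.6, 2.0 and 5.1 ppm remain. A comparison of first and last extracts would reveal this, so both must be in the order.

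Book four extractions of one pellet, each with 0.7 ml of fresh DMSO-d6, 48 hours of very slow stirring and centrifugation. Record each supernatant overnight with water suppression and list only persistent signals. Check the last by diffusion, since solvent contaminants may recur. Persistence supports attachment without proving it.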